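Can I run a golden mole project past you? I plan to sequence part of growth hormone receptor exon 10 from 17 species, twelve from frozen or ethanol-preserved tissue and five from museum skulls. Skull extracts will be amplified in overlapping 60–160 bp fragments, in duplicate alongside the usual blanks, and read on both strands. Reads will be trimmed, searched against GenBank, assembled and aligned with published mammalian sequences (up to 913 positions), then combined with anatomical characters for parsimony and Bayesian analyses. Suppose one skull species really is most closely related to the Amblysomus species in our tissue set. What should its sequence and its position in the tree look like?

Its sequence should closely resemble those of your Amblysomus species, sharing their derived substitutions, keeping an open reading frame and probably showing a few differences of its own.

Contamination from fresh Amblysomus DNA could mimic that affinity, and a GenBank search would not necessarily expose it. However, it would have to recur across fragments and duplicates while sparing the blanks, and would exactly match a tissue sample. Damage to old DNA causes scattered changes that rarely repeat between duplicates.

With clean blanks and concordant overlaps, the expectation holds. The species should fall beside or within Amblysomus in both analyses, perhaps with weaker support if you recover only a short sequence.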